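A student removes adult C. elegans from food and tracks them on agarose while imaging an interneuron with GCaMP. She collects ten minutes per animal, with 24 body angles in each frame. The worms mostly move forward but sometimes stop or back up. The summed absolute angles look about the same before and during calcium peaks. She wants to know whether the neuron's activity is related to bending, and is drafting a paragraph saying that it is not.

Crawling posture contains both rhythmic undulation and turning, and more of one usually comes with less of the other.

**1. Why is her paragraph premature?**

A gain in one mode could offset a loss in the other, leaving her sum steady. Checking signed angles or phase would not settle the matter, because amplitude can change on either side and anywhere in the cycle.

**2. What should she calculate?**

She should find the principal components, or eigenworms, of wild-type postures including travel and turns. The first two reconstruct undulation, u = (θ·e₁)e₁ + (θ·e₂)e₂, from each angle vector θ. She should then average Σ|uᵢ| and the turning amplitude Σ|θᵢ − uᵢ| around peaks, starting with one-to-two-second windows. Only forward movement belongs here, since stopping and backing can carry separate calcium signals.

**3. What would make the answer convincing?**

The reconstruction should show travelling waves, and turning amplitude should follow path curvature. Evidence across neurons is thin, so any effect must repeat between worms and vanish with time-shifted traces or calcium-insensitive fluorescence. If neither mode changes, her null result stands.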